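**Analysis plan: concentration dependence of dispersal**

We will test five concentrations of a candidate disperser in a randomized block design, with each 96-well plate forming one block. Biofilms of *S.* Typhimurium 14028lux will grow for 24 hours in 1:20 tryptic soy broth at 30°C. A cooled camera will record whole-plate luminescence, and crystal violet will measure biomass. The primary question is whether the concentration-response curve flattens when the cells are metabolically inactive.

The customary approach would count wells given 0.02–0.2% sodium azide as inactive. Those biofilms remain active, whichever instrument records them, so similar curves would be uninformative. Full suppression requires approximately 6% (w/v) for 2 hours.

We will define inactivity by imaging 0.5–10% azide and azide-free wells every 15 minutes, selecting the minimum dose and duration that reach background. A dose under 6% must additionally block 80 µM JG-1 reversibly. Azide will be handled as highly toxic and excluded from acids and drains.

Every plate will carry four arms: medium alone, azide maintained, azide removed, and equimolar sodium chloride (5.4% for 6%). The last addresses the open possibility that salt contributes to dimming or blocked dispersal. Biomass at 2 and 4 hours will be divided by the same arm's vehicle value, and viable counts will assess survival. The removal curve need not match the medium curve, since recovery may be partial.

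If salt also flattens the curve, we will defer interpretation until a low-salt arrest is tested. If only maintained azide flattens it, we will conclude that dispersal likely requires active cells.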